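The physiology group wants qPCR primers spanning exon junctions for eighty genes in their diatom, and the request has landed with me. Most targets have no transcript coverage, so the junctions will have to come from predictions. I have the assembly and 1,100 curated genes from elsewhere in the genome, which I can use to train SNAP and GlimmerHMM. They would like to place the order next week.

A training file teaches a gene finder about intergenic DNA through its flanks, whose length can matter as much as gene count. Accepting 1,000 bases could cost SNAP up to about ten points of exon accuracy while suiting GlimmerHMM, and wrong junctions mean failed primers. Before designing any, I will train both on identical genes with 250, 500 and 1,000 bases each side. Each gets the length with the highest fraction of exactly correct predicted exons within withheld curated genes. Evidence across species is thin, so I need that check.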